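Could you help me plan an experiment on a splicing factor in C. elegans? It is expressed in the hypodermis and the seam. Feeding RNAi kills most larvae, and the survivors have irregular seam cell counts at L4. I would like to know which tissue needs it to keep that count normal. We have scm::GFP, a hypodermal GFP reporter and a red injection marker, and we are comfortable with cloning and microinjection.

Express a hairpin separately in each tissue, starting in your ordinary background. You might expect systemic RNAi to silence both, but a hypodermal hairpin can act strongly while leaving seam GFP visibly unchanged.

1. Choose dpy-7syn1 for the hypodermis. Its two altered GATA sites restrict expression, whereas native dpy-7 is weakly active in dividing seam cells and might silence your gene there directly. For the seam, fuse the first intron of srf-3 to a minimal pes-10 promoter.
2. Lay out each construct as promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.
3. Amplify a few hundred base pairs of exon with no internal BpiI or Esp3I sites. Use a vector with one entry site per enzyme and non-palindromic overhangs, and add matching ends through your primers. One Golden Gate reaction then inserts the product in both orientations.
4. Make GFP hairpins first and test each driver against both reporters, recognizing carriers by your red marker.
5. Fix each tissue's exposure on non-carrier siblings and reuse it for carriers. Lengthening it to see residual signal may saturate the spared tissue.
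6. Record each animal's signal as absent, reduced or unchanged. In the targeted tissue, expect roughly half to lose it and many others to dim.
7. Substitute your splicing factor fragment and count L4 seam cells in carriers and non-carriers. A changed count without general lethality points to a requirement in the targeted tissue.

Evidence for seam sparing is limited and qualitative, so modest knockdown is possible, and confinement of seam hairpins is supported only indirectly. Results elsewhere are mixed, with RNA spreading from neurons and the pharynx. Repeat the reporter controls whenever you change promoter, array dose or stage. If the neighbor dims, retest in a sid-1 mutant, where restored signal indicates transport and continued silencing suggests promoter leakage.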